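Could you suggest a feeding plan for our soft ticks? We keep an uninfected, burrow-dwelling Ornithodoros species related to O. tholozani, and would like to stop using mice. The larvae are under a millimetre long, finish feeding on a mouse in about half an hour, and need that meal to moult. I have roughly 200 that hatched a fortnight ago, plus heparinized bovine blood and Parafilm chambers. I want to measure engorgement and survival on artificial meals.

The standard choice would be an hour on Parafilm, but very small larvae may fail to attach, leaving you without nymphs. O. tholozani larvae have this difficulty, and overnight immersion in blood gets them fed. Whether that transfers to your species needs a pilot.

Try a few on your membranes, and stay with those if they feed well. Otherwise, set up several 1.5 mL conical tubes, each with five larvae sitting directly in 100 µL of your blood. Use a Borrelia PCR-negative lot drawn within the past week. Your larvae have just entered the age range used for O. tholozani, which is 14–32 days.

Incubate the tubes in a 35°C water bath until morning, noting the hours because the best interval is undetermined. Pipette away the blood, rinse three times with phosphate-buffered saline, and blot gently. Keep fed larvae one to a ventilated tube, in the dark at 25°C and 80% relative humidity, and retry unfed ones next week.

Express engorgement and survival per larva exposed, and moulting per larva engorged. Commit more ticks only after you obtain nymphs.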